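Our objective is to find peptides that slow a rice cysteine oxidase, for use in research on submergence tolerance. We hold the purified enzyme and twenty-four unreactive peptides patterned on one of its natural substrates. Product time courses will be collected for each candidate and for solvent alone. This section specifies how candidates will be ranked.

The customary first choice would be to preincubate enzyme with each peptide. However, this can speed Arabidopsis PCO4 several-fold relative to solvent, disguising inhibitors as activators. Whether the rice enzyme shares this behaviour is uncertain.

We will therefore test a few candidates both added with substrate and preincubated for six minutes, dividing each initial rate by the solvent rate for that arrangement. If preincubation gives higher ratios, ranking will rest on simultaneous addition, lowest ratio first, with preincubation reported separately. If the arrangements agree, preincubation will be acceptable.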